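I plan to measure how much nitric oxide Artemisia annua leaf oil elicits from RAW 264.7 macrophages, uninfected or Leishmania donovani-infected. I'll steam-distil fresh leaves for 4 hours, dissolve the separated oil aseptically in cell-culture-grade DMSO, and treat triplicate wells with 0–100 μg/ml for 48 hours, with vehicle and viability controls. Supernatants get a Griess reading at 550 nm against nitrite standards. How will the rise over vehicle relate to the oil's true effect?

The first consideration is whether something other than the oil could induce nitric oxide synthase. RAW 264.7 cells respond to lipopolysaccharide at around a nanogram per millilitre or less, and fresh leaves carry Gram-negative bacteria. At the top dose, roughly 1–10 ng of endotoxin per milligram of oil would deliver 0.1–1 ng/ml, enough to matter. This is a real hazard with aqueous plant extracts.

Steam distillation, however, collects volatile compounds. Lipopolysaccharide is large and nonvolatile, so it remains with the leaves and boiler water. Any carried over in droplets should favour the aqueous distillate, from which the oil is separated. With clean collection glassware and cell-culture-grade DMSO, an activating dose is unlikely. Traces in the serum, medium or solvent also reach the vehicle wells and so enter the baseline.

A second consideration is toxicity. Substantial cell loss at the higher doses would lower nitrite per well and could conceal stimulation. The planned viability controls will reveal this, allowing interpretation to be confined to tolerated concentrations.

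The third is the readout. The Griess reaction detects nitrite but misses the nitric oxide that ends up as nitrate. That fraction should be broadly similar across comparable wells, so it chiefly affects the absolute scale. A pale oil at no more than 100 μg/ml, diluted further by the reagent, should contribute little absorbance at 550 nm.

The rise over vehicle should therefore faithfully reflect the oil's own effect on nitric oxide output, expressed as nitrite accumulated over 48 hours at non-toxic doses. Infected and uninfected cells should each be compared with their own DMSO-matched vehicle wells, using standards prepared in culture medium. Endotoxin is unlikely to inflate the result appreciably.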